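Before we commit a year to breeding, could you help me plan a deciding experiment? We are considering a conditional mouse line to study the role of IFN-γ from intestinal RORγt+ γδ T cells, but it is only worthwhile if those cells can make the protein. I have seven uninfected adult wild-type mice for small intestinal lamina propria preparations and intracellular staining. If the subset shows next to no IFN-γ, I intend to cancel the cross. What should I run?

Give the suspensions 3 hours with IL-23 at 40 ng/ml before you add PMA and ionomycin. Your breeding decision hinges on this step. RORγt+ γδ T cells from the mouse small intestine yield negligible IFN-γ with PMA/ionomycin or anti-CD3 by itself, but they produce it with the primed sequence. A routine stain would have you cancel the cross over a capacity it had failed to reveal.

Here is the full plan:

1. Isolate lamina propria lymphocytes separately from each mouse. Leave them as mixed suspensions in supplemented RPMI 1640 containing 10% FBS.
2. Add the IL-23 and incubate at 37°C for the 3 hours. Although IL-12 is the familiar IFN-γ inducer, at 20 ng/ml on this schedule it brings out fewer producers.
3. Add PMA to 50 ng/ml, ionomycin to 750 ng/ml and monensin as GolgiStop at 1 μl/ml. Continue the incubation for 3.5 hours.
4. Apply the viability dye and surface antibodies. Fix and permeabilize, then stain RORγt, IFN-γ and IL-17A.
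5. Select live singlets that are CD45+CD3+TCRγδ+RORγt+ and negative for CD4, CD8, CD19 and TCRβ.
6. Record both IFN-γ+IL-17A+ and IFN-γ+IL-17A− frequencies, and sum them for each animal. Most of IL-23's advantage over IL-12 lies in the double producers, so they must count toward your decision.

In the breeding proposal, describe the result as capacity after IL-23 and PMA/ionomycin, since priming also increases IL-17A and IL-17F.

Should the stain stay negative, hold off on canceling. Repeat with one preparation divided among no priming, 40 ng/ml IL-23, 20 ng/ml IL-12 and a higher IL-12 dose. When all four fail, examine viability, cytokine activity and Tbet, which the response requires.

Expect the primed samples to contain IFN-γ+ cells, including ones that also make IL-17A, and start the cross when you see them.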